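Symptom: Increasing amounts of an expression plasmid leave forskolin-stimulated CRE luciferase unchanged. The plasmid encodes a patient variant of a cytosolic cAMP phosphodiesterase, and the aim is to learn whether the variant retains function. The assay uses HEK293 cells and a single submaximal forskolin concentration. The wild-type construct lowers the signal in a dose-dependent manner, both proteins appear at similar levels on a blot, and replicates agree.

Most people would first compare the variant with wild type and suspect loss of function, and that is the right move here. A flat CRE response needs more investigation when the construct is a receptor that might activate Gs and Gi together, because their effects on cyclase can cancel. This construct encodes an enzyme that degrades cAMP and does not activate either G protein. Pertussis toxin, Gαs knockout cells and a search for reversal across forskolin concentrations are unnecessary.

Confirm that total DNA and treatment were equal across wells and that viability was similar. At each dose, divide variant and wild-type luminescence by the matched empty-vector value. Compare the two curves at similar protein abundance, using independent transfections to estimate uncertainty.

If wild type suppresses the reporter while the variant stays near one, report that the variant has no detectable cAMP-lowering activity in this assay. Slight residual activity could be missed, so measure cAMP hydrolysis directly if the distinction between reduced and absent catalysis matters.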